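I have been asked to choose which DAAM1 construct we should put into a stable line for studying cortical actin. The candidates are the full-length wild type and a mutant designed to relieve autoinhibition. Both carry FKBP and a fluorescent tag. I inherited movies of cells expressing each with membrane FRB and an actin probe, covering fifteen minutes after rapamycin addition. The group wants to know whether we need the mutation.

My first instinct is to rank the constructs by edge actin, but that assumes both arrive. Full-length DAAM1 can stay largely in the cytoplasm even after an hour of rapamycin, apparently caught on actin. I could mistake a delivery failure for autoinhibition and choose the mutant for the wrong reason. Waiting a day would be toxic.

I will therefore check delivery against free FKBP in another color. If only free FKBP moves, I need to loosen the fusion first, treating both candidates alike. I will give 500 nM latrunculin A together with 1 µM rapamycin and take a frame every minute. Once actin nodes appear and the fusion lines the membrane, probably at 15–20 minutes, I will rinse three times in three minutes with warm medium holding 1 µM rapamycin. Filming must resume at once to catch regrowth.

Only then can I compare each construct with its own control, pulsed and rinsed without rapamycin. These doses have narrow support, so I will pilot them. My recommendation will also state that it reflects recovery from depolymerization.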